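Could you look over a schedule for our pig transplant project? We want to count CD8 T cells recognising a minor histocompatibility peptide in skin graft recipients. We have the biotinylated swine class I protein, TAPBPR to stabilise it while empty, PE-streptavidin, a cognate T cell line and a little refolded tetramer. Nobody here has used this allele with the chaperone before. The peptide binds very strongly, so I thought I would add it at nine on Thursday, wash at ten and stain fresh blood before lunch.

Give the peptide a full night to load, and see on a gel that TAPBPR has left before you draw blood.

Strong binding does not guarantee quick loading, because TAPBPR holds the groove open and weakens peptide binding about a hundredfold. Human HLA-A*02:01 can shed the chaperone in an hour at room temperature. Mouse H-2Dd still carries it after an hour, however thoroughly washed, and needs around 2.5 times more tetramer for half-maximal staining than when fully loaded. That figure rests on one peptide, and your allele could resemble either molecule. If it is slow, you could miss dim cells.

1. Confirm that your empty molecule binds TAPBPR, for example by size-exclusion chromatography, and then assemble the tetramers.
2. Add ten moles of peptide per mole of MHC monomer and leave overnight at 4 °C. Reserve a portion without peptide. Don't assume that a warmer or more concentrated reaction can replace the wait.
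3. Block spare streptavidin sites with a tenfold molar excess of biotin for an hour at room temperature.
4. Wash with about 1,000 volumes of PBS on a 100 kDa spin filter. This clears only chaperone that has already let go.
5. Compare the retained sample with the reserved portion by SDS-PAGE. Heavy chain, β2-microglobulin, streptavidin and PE should remain, while TAPBPR, at 45–50 kDa, should be absent from the loaded lane. If you see it, load longer, recheck peptide binding and repeat the wash.
6. Titrate on your T cell line alongside refolded and irrelevant-peptide tetramers, since one saturating dose can disguise partial loading.
7. Keep the reagent at 4 °C and schedule the bleeds within three weeks.

Shorten the incubation for later batches only if a time course shows that the TAPBPR band vanishes completely at an earlier point.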